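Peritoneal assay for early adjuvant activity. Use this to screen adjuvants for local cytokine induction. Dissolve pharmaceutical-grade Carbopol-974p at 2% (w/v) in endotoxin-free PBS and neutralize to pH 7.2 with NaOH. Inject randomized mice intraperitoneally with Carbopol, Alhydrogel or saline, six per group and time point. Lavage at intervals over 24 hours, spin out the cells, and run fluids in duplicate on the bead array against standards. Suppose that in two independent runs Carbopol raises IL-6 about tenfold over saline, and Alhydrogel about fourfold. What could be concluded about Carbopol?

Let's list what separates a Carbopol mouse from a saline mouse, apart from the polymer. The buffer and the sodium from neutralization are unlikely to give tenfold more IL-6. Endotoxin could, and using clean PBS says nothing about the powder. We'd be injecting a few milligrams, so it would need very roughly a nanogram of endotoxin per milligram to compete as an explanation. But this is a synthetic, pharmaceutical-grade polymer made in organic solvent, with no biological feedstock, and the dry powder gives bacteria little chance to grow. With clean handling, contamination on that scale is unlikely. Meanwhile, a persistent gel of polyanionic particles has ample means of provoking phagocytes itself.

Next we compare lavage fluid with the standards. Only the Carbopol samples can carry residual polymer, so any effect on the beads won't cancel against saline. However, lavage dilutes it, the spin removes some of the swollen particles, and a sandwich assay needs two antibodies to generate its signal. Binding of cytokine or poor fluid recovery would more likely lose signal than manufacture a tenfold rise. Normal bead counts and spike recovery would readily confirm this.

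The comparison with Alhydrogel has less margin. Aluminium hydroxide adsorbs proteins and could carry some IL-6 into the pellet, and the two materials may differ in dose and peak time. Those effects could shift a gap of 2.5-fold, although they wouldn't undo Carbopol's rise over saline.

So we can conclude that Carbopol reproducibly induces an early local IL-6 response, most likely through the polymer itself, and passes this screen. At these doses it gives more recoverable IL-6 than Alhydrogel. Whether it also gives better antibody or T cell responses is a question for immunization with an antigen.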